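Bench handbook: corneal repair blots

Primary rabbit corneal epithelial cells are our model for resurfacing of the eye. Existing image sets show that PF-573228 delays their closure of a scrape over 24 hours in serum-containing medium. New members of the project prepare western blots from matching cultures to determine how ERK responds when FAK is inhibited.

1. Harvest at one and 24 hours with matched vehicles, because either time alone can mislead.
2. Divide treated phospho/total by vehicle phospho/total for both kinases, and test two-sided. In Caco-2 cells, this drug can raise phospho-ERK at both times while slowing migration.
3. Confirm inhibition with FAK-pY397, since high phospho-ERK does not show drug failure.
4. Establish the corneal direction yourself, because results are mixed and other systems show decreases or no change.
5. Check any rise with a dose series and knockdown, since off-target activity is possible.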